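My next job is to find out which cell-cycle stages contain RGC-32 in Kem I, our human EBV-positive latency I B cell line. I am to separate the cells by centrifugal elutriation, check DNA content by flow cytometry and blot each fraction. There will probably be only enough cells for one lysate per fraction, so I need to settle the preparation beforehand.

The lysis buffer matters most. Our plain 4% SDS sample buffer can miss RGC-32 in latency I cells, and I could misread blank fractions as stages that lack it. Including 300 mM NaCl brings out a faint band. That is already known for this kind of cell, so I needn't spend scarce fractions comparing buffers. I'll make up our sample buffer with NaCl at a final 300 mM, lyse every fraction in it, and compare equal cell equivalents on one unsaturated blot with a loading control.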